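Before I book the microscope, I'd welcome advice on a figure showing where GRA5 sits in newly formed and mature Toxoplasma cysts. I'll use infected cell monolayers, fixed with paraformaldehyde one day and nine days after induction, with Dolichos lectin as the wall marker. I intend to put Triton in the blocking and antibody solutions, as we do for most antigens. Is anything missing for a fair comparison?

Change the permeabilization first. Triton will erase peripheral GRA5 from practically all your nine-day cysts and weaken it at day 1. My bet is that it washes the protein out. Even mild saponin, left in the buffers, costs you rims in mature cysts.

Fix both ages in 4% paraformaldehyde for 10 minutes and quench in 0.1 M glycine. Then give them 10 minutes in 0.01% saponin, and put the detergent away. Blocking, antibodies and washes all go without it, and the rim is preserved.

Your nine-day walls will take up the lectin, but your one-day walls won't. To find those young cysts, I'd try transmitted light, backed up by a bradyzoite reporter if you have one.

Also give a spare coverslip of each age 0.2% Triton in 3% fetal bovine serum for 30 minutes at room temperature, and stain in that mixture. This reveals the early wall and lets you look for matrix protein the gentle treatment might miss.

Build the peripheral GRA5 comparison from the saponin coverslips, and show the Triton ones as separate, labeled panels.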